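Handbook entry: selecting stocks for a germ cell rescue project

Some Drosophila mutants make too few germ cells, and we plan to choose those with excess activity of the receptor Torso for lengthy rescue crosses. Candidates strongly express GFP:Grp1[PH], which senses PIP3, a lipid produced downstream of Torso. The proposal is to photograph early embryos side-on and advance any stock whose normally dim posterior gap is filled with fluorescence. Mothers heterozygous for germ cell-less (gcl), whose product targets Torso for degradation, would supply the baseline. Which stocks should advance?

Do not choose on gap filling alone. The gap fills in Drosophila gcl mutants, but embryos lacking maternal Torso also have posterior signal with this strongly expressed sensor. You could select a stock with too little Torso activity while looking for too much. Compare the later pole buds, which become germ cells.

1. Use true wild type as the baseline, because gcl heterozygotes read high and could hide an increase. Include gcl mutants as the high control and torso mutants as the low control.
2. Add a histone marker to show nuclei and mitotic stage. Mount embryos posterior end down, bringing the buds close to the coverslip.
3. With a 60× oil objective, acquire 20 µm stacks from the coverslip in 1 µm steps every 30 seconds. This captures the buds as they change.
4. Align movies on cycle 10 metaphase and include the preceding 300 seconds. Timing matters greatly, since torso mutants read low at metaphase yet are indistinguishable from wild type 150 seconds before it. New mutants need not follow that schedule, so pilot each candidate.
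5. Segment buds and nuclei in three dimensions. Define cytoplasm as the eroded, or slightly shrunken, bud minus its nucleus, so that neither surface nor nuclear signal contributes.
6. Define membrane as the dilated, or slightly expanded, bud minus the eroded bud. Keep pixels above 105% of the mean cytoplasmic intensity around the nucleus, to exclude dim pixels in that shell.
7. Divide mean membrane by mean cytoplasm intensity in the raw images, since processing can distort ratios. Average buds within each embryo, because they are not independent samples, and plot the time course.
8. Compare candidates with all three controls. A high ratio shows increased sensor recruitment in buds, and the crosses will test whether Torso is responsible.

Advance the stocks whose ratios consistently exceed true wild type.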